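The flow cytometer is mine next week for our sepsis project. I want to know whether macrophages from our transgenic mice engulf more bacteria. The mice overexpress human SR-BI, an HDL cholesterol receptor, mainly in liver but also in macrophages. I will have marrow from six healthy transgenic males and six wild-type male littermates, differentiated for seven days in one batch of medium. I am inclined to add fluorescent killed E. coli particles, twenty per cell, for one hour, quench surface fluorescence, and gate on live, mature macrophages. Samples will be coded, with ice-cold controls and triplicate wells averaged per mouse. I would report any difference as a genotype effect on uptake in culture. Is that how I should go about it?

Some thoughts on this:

Extra SR-BI in the liver lowers circulating HDL, so the transgenic marrow will come from a different lipid environment. Could that travel into the assay? The cells leave their plasma behind and divide repeatedly over seven days in the same medium, which largely replaces their original lipids. Some lasting imprint on the precursors is conceivable, but it would still be a consequence of genotype. The proposed claim does not say that the receptor itself does the engulfing, so it holds either way.

Differentiation could yield different proportions of mature or dying cells, making one culture look less phagocytic overall. Gating on live, mature macrophages deals with that by comparing like cells, and dosing per cell keeps the particle supply comparable. Twenty particles each for an hour is a reasonable exposure. Even if most cells become positive, fluorescence per cell can still distinguish how much they took up.

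SR-BI can bind bacteria, so transgenic cells might carry more particles on their surfaces without swallowing them. That would mimic the very effect being sought. However, quenching suppresses the external signal, and the ice-cold controls, where binding occurs but engulfment essentially stops, show what escapes the quench. Once particles are inside, acidity can alter the brightness of some dyes, but I have no specific reason to expect a genotype difference in acidification large enough to mislead here.

That leaves how the readings become a comparison. Wells from one marrow are not independent, and averaging the triplicates correctly leaves six mice per group. Littermates of one sex limit background variation, while coding protects the gating from expectation. Six per group could miss a subtle effect, but that does not undermine a clear difference.

Yes, I would go ahead next week as planned. I am reasonably sure that the design measures what you intend, and a genotype effect on uptake in culture is the right description for a difference it detects.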